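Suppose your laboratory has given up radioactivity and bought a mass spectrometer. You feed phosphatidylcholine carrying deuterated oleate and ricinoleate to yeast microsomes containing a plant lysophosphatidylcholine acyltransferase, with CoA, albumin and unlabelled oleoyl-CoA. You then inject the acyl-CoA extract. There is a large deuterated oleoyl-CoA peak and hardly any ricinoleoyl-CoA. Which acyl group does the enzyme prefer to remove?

Answer "oleate" and you may have the preference backwards. Yeast thioesterases split ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin protects only oleoyl-CoA. Despite the unlabelled pool, nearly all transferred ricinoleate becomes free acid before you inject anything. So analyse the chloroform phase too. For each deuterated acyl group, add the moles of free acid and acyl-CoA, then subtract the empty-vector total. Finally, repeat with the CoA scavenger dithionitrobenzoic acid in excess over free thiols. Release through CoA should almost vanish, whereas ordinary phospholipase activity should persist.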